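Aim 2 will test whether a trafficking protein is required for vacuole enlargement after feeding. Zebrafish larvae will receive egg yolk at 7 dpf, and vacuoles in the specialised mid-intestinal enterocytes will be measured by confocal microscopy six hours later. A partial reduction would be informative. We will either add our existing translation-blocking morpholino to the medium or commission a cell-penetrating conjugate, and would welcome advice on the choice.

This paragraph treats the target as an average cell, although it is one built for bulk ingestion. Carriers are meant to overcome poor entry, and where cells concentrate outside material themselves, even inefficient release from their vesicles can make a carrier unnecessary.

These enterocytes pinocytose swallowed medium, and enough unmodified morpholino reaches its RNA. The conjugate would therefore consume funds, and require its own toxicity controls, for a reduction that you can probably get already.

Commit to the first option. State that larvae will be immersed in 20 µM morpholino at 6 dpf, for 24 hours before feeding and throughout the assay, beside control-oligo siblings. Describe the expected knockdown as partial and local to the pinocytic segment. Promise to measure the protein there, and to extend exposure to about 48 hours if it proves stable.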